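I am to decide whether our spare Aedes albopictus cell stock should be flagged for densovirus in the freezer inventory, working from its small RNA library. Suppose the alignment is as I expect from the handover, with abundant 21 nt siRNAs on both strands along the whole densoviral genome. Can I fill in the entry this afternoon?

I would need more evidence if the alignment were empty. A mosquito stock can be positive for densovirus by RT-PCR without yielding any detectable viral small RNAs, so a blank would send me to the bench for a direct test.

Here, though, I have plentiful siRNAs from both strands and from end to end. That is positive evidence of the kind that sequencing is good at providing, and the risk of missing a virus has no bearing on it. I will flag the stock for densovirus and attach the coverage plot.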